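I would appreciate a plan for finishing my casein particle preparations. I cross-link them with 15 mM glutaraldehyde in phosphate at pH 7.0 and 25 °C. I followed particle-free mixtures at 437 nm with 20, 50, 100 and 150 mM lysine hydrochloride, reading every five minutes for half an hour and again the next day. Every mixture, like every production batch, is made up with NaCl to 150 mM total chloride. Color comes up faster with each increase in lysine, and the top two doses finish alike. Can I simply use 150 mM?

Your total chloride is fixed at 150 mM, both in the cuvettes and in production. Raising the lysine therefore replaces NaCl and leaves the ionic strength about the same.

Large doses of an amine hydrochloride become questionable when they raise the salt concentration, because salt can slow the reaction with glutaraldehyde and make an intermediate dose the fastest. Your recipe does not allow that rise. You also have early readings, so you are already judging speed. The straightforward reading is right, and you can use 150 mM without further salt controls.

1. Prepare the lysine hydrochloride stock and adjust it to pH 7.0, just as you did for the measurements.
2. Set the waiting time from your existing curves. Subtract the baseline, then divide each 150 mM reading by the next-day absorbance shared by the top two doses. This gives apparent conversion. Choose a time that makes it as high as practical within the total exposure your particles tolerate.
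3. When cross-linking is due to end, mix in lysine rapidly to a final 150 mM. At this dose it supplies all of the chloride, so the batch needs no make-up NaCl. Keep it at 25 °C and check that the pH holds.
4. After the chosen interval, separate the particles and wash them in fresh buffer by your usual procedure. Some cross-linking continues during any quench, so use the same interval for every batch.
5. Examine particle size and morphology just after washing and again the following day. If they are stable, adopt the procedure.

Bear in mind that absorbance reports only the colored products. If the particles are intended for cell work, or the stopping time must be exact, add a direct assay for residual aldehyde to your routine checks.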